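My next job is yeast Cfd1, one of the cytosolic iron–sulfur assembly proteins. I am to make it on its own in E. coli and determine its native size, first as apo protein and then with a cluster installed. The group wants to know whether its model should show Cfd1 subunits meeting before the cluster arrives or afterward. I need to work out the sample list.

Two injections look sufficient, but Cfd1 binds cluster through cysteines contributed by two subunits, and that makes me wary of the first injection. Its human relative NUBP1 can come out of E. coli as a colorless dimer with almost no cluster. After strong chelation it is a monomer, and cluster binding pairs it again. A stray metal is the probable link, though that is not settled. I cannot assume Cfd1 does the same, but seeing dimer before and after loading would leave our question open.

So the essential sample is chelated Cfd1. I will borrow the NUBP1 conditions of 100 mM pyridine-2,6-dicarboxylic acid (PDC) in 25 mM MOPS, pH 7.0, at room temperature overnight. A mock with salt at the same ionic strength will show what the incubation itself does. Both go through gel filtration in 5 mM DTT next to untreated protein, all equally concentrated.

Should PDC alone produce monomer, that becomes my provisional apo material, without any claim that it contains no metal. Anything else sends me to folding, free thiol and residual metal measurements first.

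For independent evidence, I will replace the shared cysteines with alanines, make sure the mutant folds, and size it.

Next comes add-back to the mutant and the treated protein, once the PDC is gone. They will spend a night at room temperature without oxygen in 50 mM Tris, 100 mM NaCl and 5 mM DTT, pH 8.0, with FeCl3 and Na2S in up to 12-fold excess. I also want an iron-only reaction. If that dimerizes, I will repeat the loading with a cluster donor protein.

NUBP1 loses its bridging cluster over hours even anaerobically, so I will have the column and the iron and sulfide assays ready when I desalt. A little over half of full-length NUBP1 dimerizes, so partial conversion of Cfd1 would not alarm me.

I will draw separate subunits joined by an arriving cluster only if chelation and mutation each give monomer, and the dimer's return needs both sulfide and the cysteines.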